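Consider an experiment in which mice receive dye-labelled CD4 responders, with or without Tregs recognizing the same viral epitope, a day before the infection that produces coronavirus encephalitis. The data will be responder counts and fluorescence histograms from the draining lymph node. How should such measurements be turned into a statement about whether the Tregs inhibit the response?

The shared epitope matters, because such Tregs raise node counts and dye dilution on day 3 while lowering counts elsewhere. A node's count equals arrivals plus cells gained by division, minus deaths and departures. Fewer departures, the likely cause here, can therefore mimic extra proliferation. Since departing cells populate other organs over time, the measurement must follow them. Count absolute responders, excluding Tregs, in node, spleen and brain on days 3, 4 and 5, and read dye in node and spleen. Conclude inhibition when persistently lower spleen and brain counts accompany reduced division after day 3.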